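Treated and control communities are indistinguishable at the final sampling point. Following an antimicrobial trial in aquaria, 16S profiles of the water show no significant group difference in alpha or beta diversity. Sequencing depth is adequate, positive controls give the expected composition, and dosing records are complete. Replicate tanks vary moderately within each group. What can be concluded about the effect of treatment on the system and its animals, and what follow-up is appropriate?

You can conclude only that no difference in water community diversity or composition was detected at that time. That is compatible with recovery, with an effect too small for the replication, or with little effect at all. It doesn't establish that the animals were unaffected, because water is a poor proxy for gut, skin and gill communities.

If sampling came a week or more after dosing, my first bet would be a transient disturbance. After low-level exposure, water can resemble controls within a week while fish skin remains altered, probably because water exchange removes both drug and suspended bacteria. The timing is uncertain and may be longer with therapeutic doses, recirculation or lingering residues. The fastest test is to sequence any archived samples from the last day of dosing and baseline, comparing treated tanks with same-day controls. Early separation followed by convergence would support recovery of the water, which an endpoint alone cannot show. A short, low-dose trial could also have ended too soon, as a shift in water can take about two weeks to become clear.

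Limited power comes next. With tank as the replicate, report effect sizes and confidence intervals, plus PERMANOVA R² and a dispersion check. With three tanks per group, an exact permutation test cannot give a p-value below 0.1. Claiming equivalence requires an interval narrow enough to exclude a change you would consider important.

The profiles may also miss a real effect, because total bacterial load can fall, or resistant strains replace susceptible ones, with little change in proportions. Run qPCR on the existing DNA for total 16S, intI1 and resistance genes matched to the drug. Finally, dosing records show what was added, while sorption, degradation and water changes determine exposure, so measure the drug in any stored water.

For the animals, compare survival, growth and feeding records, and examine gut and skin communities and histology if tissue is available. Check ammonia and nitrite logs too, as nitrifiers live mainly in the biofilter and their inhibition could go unseen in water profiles.

If nothing was archived and the answer matters, repeat with about six independent tanks per group, adjusting that number using your observed variance. Sample water, biofilter and animals before dosing, at its end, and one and four weeks later. If those measures also agree within tight limits, you can reasonably report little effect under these conditions.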